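A rodent's third molar can be longer than a developmental model predicts, yet smaller than predicted in area, because width changes differently along the jaw. Any number of length measurements would conceal the disagreement.

Likewise, several analyses of three species each can support weak gene flow that disappears with all species included, possibly because population sizes are poorly estimated. Both results are steady only while one way of looking is maintained.

**Problem**

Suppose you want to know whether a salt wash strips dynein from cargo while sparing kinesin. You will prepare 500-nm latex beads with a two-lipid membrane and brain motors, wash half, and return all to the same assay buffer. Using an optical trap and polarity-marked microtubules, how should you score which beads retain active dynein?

**Match the parts**

A bead can also be examined repeatedly from just one side.

| Case | Held constant | Repeated | Revealing change |
|---|---|---|---|
| Molars | Size measure | Specimens | Use area |
| Gene flow | Small species set | Triplets | Include all species |
| Beads | Orientation | Stalls | Reorient |

Most of the bead's surface is out of reach, and rotation is probably restricted. A bead pulling steadily plus-ward may still have dynein, so you would underestimate retention and could blame the wash.

**Method**

Stalls from one placement show only the motors engaged there, even on a membrane. Record several, lift the bead away from microtubule and coverslip, let it tumble with the trap briefly off, and retest on the same microtubule.

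Conflicting gene-flow verdicts remain unresolved, but clear minus-ward stalls in any placement establish dynein. In both groups, count active placements as the independent trials. If a mixed bead pulls plus-ward with probability p, score dynein as undetected only after n placements make pⁿ less than 0.05, which is fourteen for p = 0.8.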